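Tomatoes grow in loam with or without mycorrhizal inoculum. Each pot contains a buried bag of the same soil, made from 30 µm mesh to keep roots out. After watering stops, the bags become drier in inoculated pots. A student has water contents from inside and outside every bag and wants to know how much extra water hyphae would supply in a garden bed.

**Why not just subtract the treatments?** Drying loam can lose contact with mesh, trapping water in controls. Hyphae may only restore flow that a bed already allows.

**What should the student measure?** She should dry fungus-free cores with and without mesh, logging potentials above and below its position. Taking each pot's outside moisture as the upper condition, she can predict bag moisture both ways through a retention curve.

**What would suggest a benefit?** Controls should match the mesh prediction, and inoculated bags should be drier than the no-mesh prediction. Evidence is sparse, so each soil needs testing.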